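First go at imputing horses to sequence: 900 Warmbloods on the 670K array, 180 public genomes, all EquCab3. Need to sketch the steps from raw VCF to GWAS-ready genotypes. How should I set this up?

I'd use bcftools and Beagle 5. Make sure the genomes were jointly called, drop duplicates and samples below about 8x, and keep biallelic SNPs with under 10% missingness and at least three minor allele copies. Keep all breeds, then phase.

Filter the array to 95% call rate for horses and SNPs, and match alleles to the reference with conform-gt, dropping A/T and C/G SNPs. Watch that PLINK doesn't swap REF and ALT.

Impute each autosome separately, starting with ne around 1,000, since the default suits humans. Validate by holding out sequenced Warmbloods masked to array sites, aiming for correlations above 0.9 at common variants. If accuracy falls short, recheck alleles, then add Warmblood genomes. Also plot accuracy in 1 Mb windows and flag dips, since stretches with dense sequence variants and few array markers can impute poorly despite a good average.

Keep variants with DR2 above 0.8 and MAF above 2%, and analyse dosages in a mixed model.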